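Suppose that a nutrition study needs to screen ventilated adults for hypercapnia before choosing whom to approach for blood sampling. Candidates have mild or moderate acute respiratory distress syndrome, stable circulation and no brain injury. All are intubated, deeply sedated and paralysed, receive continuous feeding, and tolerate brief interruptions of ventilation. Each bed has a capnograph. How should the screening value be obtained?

Breathing efforts might seem the main threat, but paralysis excludes them. The harder matter is that we must infer a source's concentration from an outflow sampled in a hurry. Where compartments mix and empty unevenly, such a sample can under-represent the slow ones. The deficit looks like permanent dilution, yet may depend on the time allowed.

Slow, CO2-rich lung units probably contribute in this way. Ordinary end-tidal PCO2 runs about 11 mm Hg low in these patients, and further below in hypercapnia, so even a constant correction could lose the very candidates being sought.

The gap should not be modelled as fixed dead space, because a long hold and a long expiration remove it on average. Set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration. Hold at end-inspiration for 10 seconds, read the end of the first exhalation, confirm a plateau, and restore the settings. Expect a value 1–2 mm Hg above arterial, with an SD near 3, although the evidence is limited. Flag readings above 48 for a blood gas, accepting that this misses roughly a fifth of hypercapnic patients.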